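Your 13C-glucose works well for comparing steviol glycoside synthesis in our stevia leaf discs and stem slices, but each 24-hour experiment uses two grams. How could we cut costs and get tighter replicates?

The biggest saving will probably come from shrinking the incubation volume, since discs and slices usually take up only a small fraction of the glucose supplied. I'd make these changes together, after one small comparison against your current method.

1. Move to 24-well plates, with three or four discs or slices in 0.5 mL per well. At 25 mM uniformly labeled glucose, a full plate needs about 56 mg. Shake gently and keep the plate humid to limit evaporation.

2. Compare 10, 25 and 50 mM, and take the lowest that gives enrichment you can measure precisely. Assay the spent medium, and increase the volume if more than about a third of the glucose has gone.

3. Standardize the tissue, which is probably your largest source of scatter. Use the same young node from vegetative plants of one clone, harvested at the same hour. Punch 6 mm discs avoiding the midrib, and cut 1 mm stem slices with spaced razor blades.

4. Pool and randomize pieces within each plant and organ. Use four to six plants with duplicate wells, and compare leaf with stem within each plant, counting plants as your replicates.

5. Even out uptake by rinsing the cut pieces for 30 minutes, then briefly vacuum infiltrating with filter-sterilized tracer medium. Keep lighting uniform, because photosynthesis dilutes the label, particularly in leaves.

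6. Rinse, blot, weigh and freeze on a fixed schedule, and add an internal standard at extraction. Report labeled glycoside per gram alongside enrichment, since the large existing leaf pool can disguise active synthesis.

If you measure by mass spectrometry, stay with uniformly labeled glucose, as cheaper singly labeled material is harder to distinguish from natural abundance in molecules this large. If the small wells give too little signal, pool duplicates or reduce the final extract volume before adding more tracer. Rehearse the handling with ordinary glucose, which also supplies your natural abundance controls.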